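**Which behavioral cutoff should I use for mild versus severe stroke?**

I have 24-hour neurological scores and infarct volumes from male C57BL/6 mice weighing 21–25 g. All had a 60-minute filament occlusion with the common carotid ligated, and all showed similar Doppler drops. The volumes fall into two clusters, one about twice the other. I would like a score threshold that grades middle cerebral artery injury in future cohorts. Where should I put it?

**Best answer:** Hold off on the threshold, because your clusters may reflect vascular anatomy. Roughly half of C57BL/6 mice lack the basilar connection to the posterior cerebral artery. Ligating their carotid can add hippocampal and thalamic infarction, which enlarges lesions and worsens scores without showing on your Doppler. See whether your larger cluster has that damage. If so, calibrate on a new cohort prepared this way:

1. Loop a suture around the hyoid tip at the stylohyoid attachment and gently retract it rostrally.
2. Ligate and cut the occipital artery. Draw the posterior digastric belly laterally to expose the pterygopalatine artery, avoiding nearby nerves.
3. Tie the external carotid twice distally and cut between the ties.
4. Put a releasable tie on the pterygopalatine artery. Otherwise, collateral flow keeps infarcts variable.
5. Tension the stump sutures to control bleeding and insert a 0.23 mm filament with a 1.5 mm coating. Longer coatings can block the posterior artery even with the carotid open.
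6. Advance until the Doppler signal plunges, then secure the filament at the stump. **Leave the common and internal carotids open throughout.** If the drop does not exceed 80%, recheck the filament position and the tie.
7. At 60 minutes, remove the filament, close the stump, and free the pterygopalatine artery.

At 24 hours, score the mice and examine posterior sections. Any hippocampal or thalamic infarct should send you back to coating length and carotid patency. Calculate edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, expecting about a quarter of the hemisphere. Then plot scores against it to see whether any cutoff is justified.

Support for this technique is limited, and labs have had mixed experiences, so let your own sections decide whether it works for you.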